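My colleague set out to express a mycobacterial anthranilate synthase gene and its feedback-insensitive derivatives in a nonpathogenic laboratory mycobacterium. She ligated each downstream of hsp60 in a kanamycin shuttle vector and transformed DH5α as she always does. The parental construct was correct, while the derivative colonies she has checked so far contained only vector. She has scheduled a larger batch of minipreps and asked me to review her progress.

She should repeat the derivative ligations and electroporate them directly into her mycobacterium. The correct parental clone shows that her reagents work, and a larger screen may still find nothing. The hsp60 promoter functions in DH5α, where uncontrolled TrpE could deplete chorismate or accumulate anthranilate. Nutrient-rich plates and the omission of the second subunit are no assurance against this. That mechanism is inferred from sparse evidence, but her pattern fits it.

She should have competent cells ready and dephosphorylate the vector, since empty clones are slow to weed out in mycobacteria. After exchanging each ligation into water, she can start with 2.5 kV, 25 µF and 1,000 Ω across a 0.2 cm gap. Transformants will be scarce, so all recovered cells belong on plates containing 25 µg/mL kanamycin. A vector-only ligation will indicate how many colonies need screening.

Verification must also avoid E. coli. She should pair a vector primer with an insert primer to exclude chromosomal trpE, then digest and sequence PCR products covering the promoter and full coding region. Any stray DH5α positive needs complete sequencing too, because it may be inactive.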